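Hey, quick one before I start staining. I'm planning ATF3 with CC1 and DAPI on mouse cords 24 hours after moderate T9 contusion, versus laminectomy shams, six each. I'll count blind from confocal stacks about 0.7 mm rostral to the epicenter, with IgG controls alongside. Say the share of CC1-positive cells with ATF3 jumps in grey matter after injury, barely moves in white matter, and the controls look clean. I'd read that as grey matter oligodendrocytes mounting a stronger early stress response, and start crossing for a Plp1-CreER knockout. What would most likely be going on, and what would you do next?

Blind counts and six per group should handle a large effect, shams cover the surgery, and confocal stacks reduce mistaken overlap between neighbouring nuclei. Clean IgG controls would argue against nonspecific sticking and blood autofluorescence. They wouldn't tell you whether CC1 marks the same kinds of cell in injured and sham cord, though, and your interpretation rests on that.

CC1 recognises Quaking 7, an RNA-binding protein that isn't exclusive to oligodendrocytes. It works well in healthy tissue because they stain so strongly, but injury may bring other cells above your threshold. Reactive astrocytes are one candidate, although they occur in white matter too, so they explain the regional pattern less neatly. What grey matter has that white matter largely lacks is neuronal cell bodies, and injured neurons induce ATF3 strongly within a day. If some become CC1-positive near the contusion, you would get exactly your result without any change in oligodendrocytes. Satellite oligodendrocytes pressed against those neurons could add a few miscalls.

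Grey matter also suffers more early damage, so even a real oligodendrocyte difference could reflect a heavier insult. Identity comes first, however, because a Plp1-CreER knockout would leave neuronal ATF3 untouched and cost you months.

My best guess is that much of the jump would be injured neurons scored as oligodendrocytes. I am only moderately sure of that explanation, but confident that CC1 alone can't exclude it. I would add SOX10 and NeuN to this staining, on adjacent sections if channels are short, and require ATF3 and SOX10 in the same nucleus of each CC1-positive cell. NeuN can fade after injury, so its absence isn't enough. Start crossing only if the increase survives that count.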